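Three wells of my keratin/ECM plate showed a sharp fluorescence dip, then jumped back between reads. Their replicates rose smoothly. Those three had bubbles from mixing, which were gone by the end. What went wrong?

The bubbles are almost certainly the cause, and the gels are probably fine. A bubble in the light path scatters and redirects light, so the reading can drop as it drifts into the beam and recover as soon as it moves or bursts. Crosslinks don't vanish and re-form between reads, and a reader fault would be unlikely to pick out just the three bubbly wells.

Overlay those curves on their replicates. If they rejoin the others after the dip, keep the wells and use their final values. For rates or curve fits, omit just the affected readings, keep the raw data, and note why. Check the first reading too, because a bubble there will distort any baseline subtraction. If a well stays offset, look for a crater or trapped void in the gel, and exclude it if you find one. There's no need to repeat the plate unless the dips hide the part of the curve you need.

Keratin and ECM solutions foam easily, so next time mix gently with the tip submerged and stop at the pipette's first stop. Prepare a little extra and dispense by reverse pipetting. Spin the plate at about 300 to 500 g for a minute before adding whatever starts gelation, then inspect it against a light and pop any remaining bubbles with a dry needle. If your matrix must stay cold, use a chilled centrifuge. Let the other solutions reach reading temperature first, since cold liquids release dissolved gas as they warm.

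If you're using peroxide and new bubbles appear during the run, residual catalase in the ECM may be releasing oxygen. A little ECM mixed with peroxide alone will reveal that, and more thorough washing of the matrix should help. Should surface bubbles remain a nuisance, reading from below in a clear-bottomed plate that transmits your wavelengths is usually more forgiving.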